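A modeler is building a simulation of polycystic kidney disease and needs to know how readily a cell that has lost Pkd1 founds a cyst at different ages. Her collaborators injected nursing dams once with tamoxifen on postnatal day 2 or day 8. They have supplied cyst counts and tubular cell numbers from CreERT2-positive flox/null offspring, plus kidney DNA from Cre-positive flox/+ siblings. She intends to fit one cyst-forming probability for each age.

With N cells, deleted fraction f and cyst-forming probability p, the expected cyst count is approximately C = Nfp. Hence p = C/(Nf), and overestimating f tenfold makes p tenfold too small.

Scaling f by pup growth can cause that error, because measured deletion can sink from roughly a quarter to around 1% between these ages. Evidence is sparse, so she must measure f for each day across several litters. Whole-kidney DNA only approximates the tubular fraction.

In G flox/+ genomes, droplet PCR finds 2G copies outside the floxed segment and G(2 − f) inside. Their ratio R, normalized to the wild-type ratio R0, is 1 − f/2. Therefore f = 2(1 − R/R0).

If a fraction c of excised segments survives as circles, this formula returns only f(1 − c). Moreover, f = 0.01 moves the ratio just 0.005, well within ordinary noise.

Each deletion also creates one chromosomal junction, so f = 2J/O, where J and O are junction and outside copies. She should run a calibrated junction assay at both ages, with uninduced controls. Relative counting error is 1/√n, so 100 positives give about 10%. Only then should she fit p.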